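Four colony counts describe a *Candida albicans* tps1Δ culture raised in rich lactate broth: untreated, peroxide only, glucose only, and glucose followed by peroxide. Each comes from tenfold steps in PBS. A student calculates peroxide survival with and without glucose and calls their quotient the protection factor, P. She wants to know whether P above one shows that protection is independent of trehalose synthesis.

Each colony requires surviving both treatment and dilution. Let d be the fraction surviving dilution. Then:

Observed P = true P × [d(both)/d(glucose)] ÷ [d(peroxide)/d(untreated)].

PBS kills some tps1Δ cells, seemingly by hypoosmotic shock, and nothing guarantees that the brackets match. Thus P can exceed one without protection. No standard correction exists, so estimate each d as the diluent count divided by the growth-medium count after a 20-minute hold. Remeasure P using 1 M sorbitol, provided d stays near one, with prototrophic strains and less peroxide. The apparent benefit may disappear.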